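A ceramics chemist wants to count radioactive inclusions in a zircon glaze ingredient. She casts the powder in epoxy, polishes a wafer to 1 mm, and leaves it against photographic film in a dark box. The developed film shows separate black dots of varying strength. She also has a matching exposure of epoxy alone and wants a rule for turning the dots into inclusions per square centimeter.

Each inclusion irradiates the emulsion beside it, so local darkening reflects background plus accumulated decays. A high-voltage gas detector would add another term, because air pockets in thick wafers can generate false events. Separating that term requires checking whether counts stay steady over time. Film operates without high voltage, so the term is absent here. Ordinary counting therefore follows: set a threshold above the variation in the blank and surrounding matrix, count the N distinct dots exceeding it, and divide by sample area A. N/A estimates detectable inclusions per unit area.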